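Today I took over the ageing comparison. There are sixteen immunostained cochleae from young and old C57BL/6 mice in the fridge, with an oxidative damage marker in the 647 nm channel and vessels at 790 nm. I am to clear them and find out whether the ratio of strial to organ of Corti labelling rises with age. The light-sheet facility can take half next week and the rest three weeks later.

Strial background grows during storage in dibenzyl ether, appearing after one to two weeks at 647 nm and nearly always at 790 nm. It can outgrow the real stain, so surviving fluorophores don't make an old sample trustworthy. Clearing all sixteen now could inflate my later ratios, even after ordinary background subtraction. I'll therefore make two batches containing both ages, start each three days before its session, and finish imaging inside a week. Ethyl cinnamate clearing is my alternative, provided the marker shows through the pigment. Either way, I'll skip the rocker to protect the organ of Corti.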